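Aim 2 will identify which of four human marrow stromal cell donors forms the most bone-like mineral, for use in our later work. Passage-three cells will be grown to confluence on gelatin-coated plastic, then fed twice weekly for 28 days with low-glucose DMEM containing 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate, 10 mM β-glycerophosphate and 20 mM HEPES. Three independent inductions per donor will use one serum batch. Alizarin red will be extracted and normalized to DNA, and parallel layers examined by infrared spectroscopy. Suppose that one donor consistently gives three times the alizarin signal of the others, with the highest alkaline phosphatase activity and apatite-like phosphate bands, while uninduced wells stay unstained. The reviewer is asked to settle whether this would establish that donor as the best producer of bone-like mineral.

A consistent threefold difference is unlikely to be noise across three inductions. One serum batch removes lot variation, and normalizing to DNA makes cell number a less likely explanation. I accept that this donor would deposit more calcium per cell under these conditions. What I need to decide is whether that deposit is bone-like.

Alizarin is a good guide to bone mineral in a skeleton, where calcium is laid down in collagen at physiological phosphate levels. In these wells, alkaline phosphatase can release up to 10 mM phosphate from β-glycerophosphate into DMEM that typically holds about 1.8 mM calcium and 0.9 mM phosphate. That can precipitate calcium phosphate on cells, debris or gelatin without any organized bone matrix. So the highest enzyme activity is not independent confirmation. It is just what I would expect if this donor were better at bone formation, and also if it were simply better at supersaturating the medium.

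Does the infrared result separate those readings? Apatite-like bands argue against other calcium salts, but precipitated calcium phosphate also matures into poorly crystalline apatite. Amide bands would not settle it either, because cells and gelatin supply them, and a bulk spectrum cannot place crystals within fibrils. The unstained uninduced wells don't help, since they presumably lack the phosphate source. HEPES might influence precipitation through pH, but every donor gets the same buffer, so it adds little to the concern. Ascorbate permits collagen assembly without showing that the collagen is what mineralized.

I have no evidence that the deposit actually is nonspecific, and this donor may well be the best. Still, I am confident these measurements would not establish it. I would accept only that the donor accumulates the most apatitic mineral in this medium. Before selection, I would ask that the ranking hold with β-glycerophosphate reduced to about 2 mM, and that electron microscopy with diffraction show apatite aligned with and within banded collagen fibrils.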